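Worms with faulty sensory cilia can owe their long lives to the regulator DAF-16 while its two customary marker genes remain uninduced. The changes appear mostly among genes it represses, for reasons that remain unexplained.

In human fibroblasts, antibodies reveal the copper pump ATP7A where it crowds into the Golgi. A dispersed variant can look absent although a blot finds a normal amount. Both methods recognise their target only when it behaves in one particular way.

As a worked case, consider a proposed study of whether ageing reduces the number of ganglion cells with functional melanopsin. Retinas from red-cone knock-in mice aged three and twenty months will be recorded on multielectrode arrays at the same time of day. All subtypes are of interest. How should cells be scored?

Under conventional synaptic blockade, the obligatory behaviour is independent spiking. A weak current, like dispersed protein, is probably present but invisible. With 10 s steps, only about a third of candidates may register, probably mainly M1 cells, so a decline among the others could pass unnoticed. Because laboratories report conflicting results, verify the shortfall at each age by scoring cells twice.

First, without drugs, compare ten 10 s steps each of melanopsin-high and melanopsin-low light, cone-matched and both rod-saturating. A positive unit fires more late in the high step (p < 0.0025), without an equivalent onset change. Then test under blockade. Since the two sets can be nearly distinct, compare ages using all units that pass either.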